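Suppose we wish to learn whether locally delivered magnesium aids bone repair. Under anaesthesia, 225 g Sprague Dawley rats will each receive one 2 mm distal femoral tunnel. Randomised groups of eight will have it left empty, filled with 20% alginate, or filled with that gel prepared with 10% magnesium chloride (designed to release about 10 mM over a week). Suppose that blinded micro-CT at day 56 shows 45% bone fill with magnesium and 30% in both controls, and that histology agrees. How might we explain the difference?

Micro-CT responds to X-ray attenuation, chiefly from calcium mineral, so the first question is whether something other than bone could supply the extra 15 points. Magnesium chloride is highly soluble and will be long gone by day 56. Residual alginate can bind calcium and calcify, but the gel control reads no higher than the empty tunnel. If magnesium had merely produced a mineral deposit, sections would show acellular material without additional bone. The agreeing histology argues against that.

Magnesium might also escape and act throughout the body. A tunnel 2 mm wide and roughly 5 mm long holds about 16 µl, containing around 1.6 mg of salt, or 0.2–0.4 mg of magnesium depending on hydration. A rat eats roughly tens of milligrams daily and readily excretes any excess. A sustained systemic rise would require a dose at least comparable to daily absorption, whereas this implant supplies only about 0.03–0.06 mg a day. Even an early burst would be brief, so a whole-body explanation is implausible.

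Finally, the salt could loosen the gel or make it initially hypertonic. Faster clearance of an obstructing gel should only bring healing towards that of the empty tunnel, which is also 30%. An osmotic stimulus is not strictly excluded without a matched salt control, but it should dissipate early and is an unlikely source of half as much bone again at eight weeks.

The best explanation is therefore that locally released magnesium improved bone repair, raising fill from the 30% achieved by spontaneous healing to 45%, with no detectable contribution from alginate alone. An early effect on progenitor recruitment, osteoblast differentiation or vascular growth could leave more bone long after release has ended, although these measurements do not distinguish those routes from reduced resorption.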